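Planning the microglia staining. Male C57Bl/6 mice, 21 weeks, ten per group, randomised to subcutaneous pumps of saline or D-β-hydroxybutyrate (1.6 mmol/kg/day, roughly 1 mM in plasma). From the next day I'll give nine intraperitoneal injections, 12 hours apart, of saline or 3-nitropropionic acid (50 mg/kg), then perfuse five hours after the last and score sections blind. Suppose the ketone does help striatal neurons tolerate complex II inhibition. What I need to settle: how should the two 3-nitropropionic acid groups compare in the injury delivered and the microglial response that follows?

I need to separate the chemical insult from the damage it causes. Both groups receive 450 mg/kg of 3-nitropropionic acid over four days, and it inactivates succinate dehydrogenase essentially irreversibly. Could the ketone reduce the insult itself? Its metabolism generates succinate, which might compete with the inhibitor, but succinate already accumulates behind the block. I doubt that about 1 mM circulating ketone would add enough to prevent cumulative inactivation over nine doses. Succinate dehydrogenase histochemistry on a few unfixed brains, in tissue outside any lesion, would check that.

Then I wonder whether five hours is too early to see microglia respond. That interval only follows the last injection, and the first was about 101 hours before perfusion. Damage developing over the preceding days has time to produce enlarged cell bodies, retracted processes and stronger Iba1 staining. I may miss the peak, but I should still have a response to compare.

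The ketone could also quieten microglia directly, for example through HCA2 receptors, which respond around this concentration. That is plausible, but it would push in the same direction as neuronal protection. It limits what I can say about mechanism without reversing my prediction. Scoring neuronal loss on adjacent sections will show whether the tissue was actually spared, and I should include lesion margins, since a necrotic core can lose microglial staining.

I therefore expect the same toxic exposure and similar complex II inhibition in both groups, but smaller or less frequent striatal lesions and more surviving neurons with D-β-hydroxybutyrate. The microglial response should be correspondingly weaker, probably lying between the saline-pump toxin group and the toxin-free controls. I would read that as consistent with neuroprotection, without claiming from the staining alone that the ketone acts directly on microglia.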